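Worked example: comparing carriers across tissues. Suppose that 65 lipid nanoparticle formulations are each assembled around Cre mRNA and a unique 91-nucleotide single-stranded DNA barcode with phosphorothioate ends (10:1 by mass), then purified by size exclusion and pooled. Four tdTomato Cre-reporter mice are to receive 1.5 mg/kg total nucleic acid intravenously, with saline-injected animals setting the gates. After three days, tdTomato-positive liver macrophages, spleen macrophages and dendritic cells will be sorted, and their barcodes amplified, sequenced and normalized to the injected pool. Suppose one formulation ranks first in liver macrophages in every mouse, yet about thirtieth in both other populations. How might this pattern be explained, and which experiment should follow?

I first ask what the counts measure, which is each barcode's share of the DNA recovered from sorted cells. Could that DNA have arrived without a particle? Liver macrophages do scavenge free oligonucleotides, but size exclusion should remove most free barcode, and protected ends only slow its degradation. To take first place, one formulation would have to shed a lot of DNA that then outcompeted encapsulated barcodes in cells already very good at capturing particles. Without any particle delivery, I'd expect almost no tdTomato-positive cells, and these chemically similar barcodes would roughly track the input. Free DNA is therefore an unlikely explanation. A barcode amplification bias also fits poorly, since it would affect the input and all three populations.

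I take more seriously the gap between uptake and expression. A red cell received functional Cre from some particle, but it also holds barcodes from others trapped in its endosomes. Sorting enriches for productive delivery without proving which formulation achieved it. That could reshuffle the leaders for potency, though it leaves the consistent tissue preference intact.

My reading is that this formulation preferentially reaches liver macrophages, plausibly through its size or adsorbed serum proteins, while being an average performer in the other populations. Ranks don't tell me absolute amounts. I'd next inject it alone with Cre mRNA into fresh reporter mice at several subsaturating doses, alongside a mid-ranked formulation and saline, and measure the percentage of tdTomato-positive cells in all three populations, plus hepatocytes and liver endothelium.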